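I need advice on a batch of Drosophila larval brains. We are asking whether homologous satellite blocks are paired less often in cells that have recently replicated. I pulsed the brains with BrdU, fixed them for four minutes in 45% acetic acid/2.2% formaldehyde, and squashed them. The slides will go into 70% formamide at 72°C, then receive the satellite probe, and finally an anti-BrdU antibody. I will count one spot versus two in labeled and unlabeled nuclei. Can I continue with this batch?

Yes, carry on with these slides. BrdU and a 45% acid squash are a poor combination when the labeled strand is to be selectively digested, as in CO-FISH. Acid damage can then give probe signal regardless of BrdU, which is why that assay calls for 13% acetic acid/4% formaldehyde. Your hot formamide step opens the DNA in every nucleus on purpose. BrdU merely identifies cells that replicated, and you want the probe to bind whether it is present or not.

Denature as planned, pass the slides through cold ethanol, and dry them. Hybridize overnight, wash, block, and apply the antibody. Finish with a fluorescent secondary antibody and DAPI.

Include a brain that had no pulse. It should show normal satellite spots and no antibody staining. Collect z-stacks so that you do not miss spots at different depths, and choose a distance threshold for calling two spots separate. Count with the BrdU channel hidden, then reveal it and compare the paired fractions within each brain.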